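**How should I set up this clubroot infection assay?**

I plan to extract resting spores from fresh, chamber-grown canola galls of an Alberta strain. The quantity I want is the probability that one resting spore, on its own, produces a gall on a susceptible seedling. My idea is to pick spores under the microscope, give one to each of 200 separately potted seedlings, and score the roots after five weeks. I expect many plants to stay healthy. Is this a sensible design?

**Best answer**

Yes, it is. There is a different job for which I would steer you away from picking spores, which is raising uniform isolates from a mixed gall. For that, the whole contents of one washed host cell usually give a nearly pure isolate and establish about nine times in ten, while lone spores can fail most of the time.

You, however, are measuring how often a lone spore succeeds. A host cell holds roughly 1,000–9,000 spores, so using one would answer a different question, however uniform the resulting gall was. Your healthy plants are part of the measurement.

Confirm under the microscope that each drop holds exactly one spore, and keep the pots from sharing drainage water. Include water-only plants to reveal contamination, and some heavily inoculated plants to show that the spores and growing conditions allow disease. Divide the number of galled test plants by the number inoculated, and report a binomial confidence interval. Go ahead with one spore per seedling.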